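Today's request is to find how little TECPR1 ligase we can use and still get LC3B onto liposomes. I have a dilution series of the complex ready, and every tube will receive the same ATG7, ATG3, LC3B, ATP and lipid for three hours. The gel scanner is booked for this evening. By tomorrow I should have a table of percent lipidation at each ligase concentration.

Most people would load each reaction directly and score the shifted band. But I am holding ATG7 constant, so even my most dilute tube can make AMPylated LC3B. That soluble species can shift just like LC3B-II, making too little ligase seem sufficient. A minus-ATP blank would miss it by eliminating both, and a fixed subtraction is unsafe because more ligase may drain the intermediate.

So I need the ultracentrifuge too. Using precleared proteins, I will add minus-ATG3, minus-liposome and minus-ATP tubes. Minus-ATG3 is my key comparison because it permits AMPylation without lipidation.

Before sample buffer touches anything, I will pellet the membranes at roughly 180,000 × g for half an hour, checking recovery with fluorescent lipid. Then I will promptly collect all the supernatant, equalize the fraction volumes and load matching amounts. Using linear, background-corrected Coomassie signals, each table entry becomes 100 × shifted pellet band / all LC3B in both fractions. Control pellets will reveal sticking.

I cannot predict how much this changes the answer, so I will also tabulate the shifted supernatant band's share.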